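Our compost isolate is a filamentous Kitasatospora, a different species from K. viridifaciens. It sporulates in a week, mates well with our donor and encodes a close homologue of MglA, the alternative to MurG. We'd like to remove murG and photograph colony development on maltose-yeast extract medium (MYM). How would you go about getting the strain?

You will be forcing cells onto a spare enzyme for an indispensable job. The conditions that permit such a switch can be narrower than those that sustain growth afterwards. If you select on your photography medium, you might get nothing and wrongly call murG essential.

That is the trap in K. viridifaciens, whose murG deletion looks normal on MYM but isn't recovered there. Selection on high-sucrose L-phase medium (LPMA) works, for reasons still unknown. Your species may differ, so test both.

Split the mating between MYM and LPMA containing 20% sucrose, 25 mM magnesium chloride and 5% horse serum. Include a dispensable gene deletion as a delivery control. Keep the LPMA candidates on LPMA through the second crossover, check by sensitive PCR that murG is entirely gone, and only then move them to MYM for your pictures.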